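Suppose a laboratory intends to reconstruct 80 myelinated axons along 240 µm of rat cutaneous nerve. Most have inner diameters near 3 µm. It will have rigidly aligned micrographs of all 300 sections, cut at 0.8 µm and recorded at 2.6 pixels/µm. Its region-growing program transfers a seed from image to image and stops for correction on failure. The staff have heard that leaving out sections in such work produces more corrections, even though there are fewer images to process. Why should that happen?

Leaving out sections does increase corrections in this material. Over a fixed length, a spacing of 1.6 µm produces about a third more stops than 0.8 µm, and 2.4 µm produces nearly half as many again. Total stops equal the number of steps multiplied by the stops per step, and the second quantity grows faster than the first shrinks. Axons below about 4 µm contribute most stops and are the most sensitive to spacing.

The steep rise per step is most likely a matter of geometry. On this account, a profile moves or alters its outline more over a longer interval, so a seed that would still land inside a large axon falls outside a small one. Having few pixels across each interior might add to the difficulty, though small physical size could be sufficient by itself.

Planning the work takes four steps.

First, verify the sizes on a single section. Measure each axon's area without the myelin and convert it using d = 2√(area/π). An area of 12.57 µm² marks a diameter of 4 µm. Sensitivity changes gradually with size, so treat this value as a guide.

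Second, weigh the cost of imaging. Using alternate sections halves the photography, which can justify the added corrections when photography is the dominant expense. This laboratory will already have every image and has no such saving to make.

Third, budget for the stops that remain. At the closest spacing, each axon needs help about once in twenty images. For 80 axons and 300 images, that means roughly 1,200 stops, against an expected 1,600 with alternate sections.

Fourth, review the finished paths. The program can cross into another axon, or follow a pale space between sheaths, without stopping at all.

The laboratory should trace all 300 sections and plan for about 1,200 corrections plus a review of the paths.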